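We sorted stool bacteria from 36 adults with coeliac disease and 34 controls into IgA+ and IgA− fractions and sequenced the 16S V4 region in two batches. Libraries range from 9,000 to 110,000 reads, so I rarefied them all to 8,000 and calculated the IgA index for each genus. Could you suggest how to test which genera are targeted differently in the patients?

A direct comparison could mistake uneven sequencing for disease, because the raw depth gap between someone's two fractions can influence the index even after rarefying. From the unrarefied counts, calculate each person's rel_depth = log2(IgA+ reads / IgA− reads). Plot it by diagnosis and test its effect on index profiles by PERMANOVA, since its typical size is not established. Fit each genus as index ~ diagnosis + rel_depth + batch + age + sex, reporting results with and without rel_depth. If patients and controls barely overlap in rel_depth, resequence or call the comparison confounded.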